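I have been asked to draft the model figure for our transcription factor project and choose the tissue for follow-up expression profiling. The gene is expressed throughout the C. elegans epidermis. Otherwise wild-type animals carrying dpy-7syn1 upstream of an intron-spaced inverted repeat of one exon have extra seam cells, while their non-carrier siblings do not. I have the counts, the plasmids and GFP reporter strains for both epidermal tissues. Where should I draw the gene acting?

The figure depends on which cells actually lost the transcript. My first thought is that RNAi travels, so the seam must be silenced too and the gene could simply act there. But a hairpin of this design can strongly silence the hypodermis while a seam reporter stays bright, even with transport intact. My working model should therefore be that the gene acts in the hypodermis and influences seam number from next door.

I will first confirm that the plasmid has the two altered GATA sites of dpy-7syn1. The native promoter is weakly active in dividing seam cells, which would undermine my reasoning.

Next I will put a GFP hairpin with the same driver and dose into the reporter strains. I will set exposures on non-carriers and score each tissue as absent, reduced or unchanged at the relevant stage. Other labs do see spread in other settings, so I need my own control. Any seam dimming calls for a sid-1 retest.

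If the seam stays bright, I will profile the hypodermis, noting that modest seam knockdown remains possible.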